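A little detergent can raise a protein's melting temperature by a degree or so, probably by clinging to greasy surfaces. So when your drug candidate does likewise, comparing it with solvent alone can persuade you of a specific binding site that isn't there.

Or take a light-producing assay for tagged protein in delivery particles. Untagged particles can glow too, possibly by weakly activating the detection enzyme, and a buffer blank credits that light to the tag. Both controls remove much more than the property being tested.

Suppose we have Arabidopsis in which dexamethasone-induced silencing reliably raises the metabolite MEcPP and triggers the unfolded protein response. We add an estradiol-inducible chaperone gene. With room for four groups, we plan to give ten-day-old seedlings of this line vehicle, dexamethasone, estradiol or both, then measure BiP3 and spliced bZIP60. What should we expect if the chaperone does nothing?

Notice that withholding the protein also means withholding a chemical, so anything the chemical does gets booked to the protein. Estradiol is our particle, and the chaperone our tag.

Analogy can't give you the direction. You have to know that estradiol itself can lower both markers in these plants, with no estradiol-inducible construct and no change in silencing or MEcPP. Expect, then, that a useless chaperone may look protective.

So give up the two unstressed groups in your first experiment. Use those places for the parental silencing line, on dexamethasone with estradiol or its vehicle. Match doses and timing, and credit the chaperone only with a drop beyond the parent's.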